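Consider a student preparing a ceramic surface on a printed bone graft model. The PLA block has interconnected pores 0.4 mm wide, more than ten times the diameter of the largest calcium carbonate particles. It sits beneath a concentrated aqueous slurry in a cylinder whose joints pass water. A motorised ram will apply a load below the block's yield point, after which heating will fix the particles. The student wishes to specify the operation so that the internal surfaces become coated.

The specification must include ram speed. Advance at about 100–200 mm/min without pause, and halt at the chosen load. Conventional testing rates of 1–5 mm/min produce an identical peak force but deposit little ceramic. Filling and drainage are thought to compete: given minutes, the slurry dewaters and becomes immobile, however easily its individual particles would fit. Both this explanation and the speed range remain provisional, particularly for other slurries and moulds. To establish a working rate, hold load and heating constant, and increase speed until the washed, dried blocks show no further improvement in mass gain.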